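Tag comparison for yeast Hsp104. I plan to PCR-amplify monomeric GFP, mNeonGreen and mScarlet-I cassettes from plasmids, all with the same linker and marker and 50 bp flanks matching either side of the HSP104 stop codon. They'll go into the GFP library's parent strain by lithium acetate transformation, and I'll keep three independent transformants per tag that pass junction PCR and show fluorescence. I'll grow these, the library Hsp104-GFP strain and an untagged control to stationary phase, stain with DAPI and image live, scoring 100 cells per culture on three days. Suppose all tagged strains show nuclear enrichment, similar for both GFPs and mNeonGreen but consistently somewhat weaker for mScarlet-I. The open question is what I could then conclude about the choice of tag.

Homologous recombination places each cassette at the native HSP104 locus, so the promoter and nearly all the Hsp104 coding sequence remain chromosomal. Only the flanks, linker, fluorophore and marker come from PCR, and each independent transformant incorporates its own product molecule.

Could a PCR error explain the weaker mScarlet-I enrichment? With a proofreading enzyme, roughly a percent or less of copies of a 700 bp tag would be mutated, and few mutations would alter localisation while preserving fluorescence. Even with a sloppier enzyme, three transformants sharing the same shift by chance is very unlikely. An error would appear as one odd clone, so the consistent difference belongs to the tag.

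I can conclude that stationary-phase nuclear enrichment is seen with every tag tested and isn't peculiar to the library GFP. Monomeric GFP and mNeonGreen are interchangeable for this readout, while mScarlet-I reports the same localisation somewhat less strongly. I'll use either green tag for quantification, keep mScarlet-I for two-colour work, and hold the tag constant within comparisons.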